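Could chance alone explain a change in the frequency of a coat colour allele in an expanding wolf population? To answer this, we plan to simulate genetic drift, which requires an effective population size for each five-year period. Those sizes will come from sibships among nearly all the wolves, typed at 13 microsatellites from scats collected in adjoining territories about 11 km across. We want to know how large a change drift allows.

The telling detail is that collection is intensive within family territories, so siblings enter the data in clusters. With P equally successful monogamous pairs, two random offspring are full siblings with probability Q = 1/P. Since Ne is about 2P, Ne ≈ 2/Q. Oversampling families inflates Q and depresses Ne. That excess arises within a home range, which gives the natural scale for removing it.

The formula tempts us to think that wider removal can only raise Ne. But Q is reconstructed from whichever animals remain, and in densely sampled wolves, widening removal from 10 to 25 km lowers estimated Ne by roughly 40%. Local pruning comes close to the demographic value.

For allele frequency p, drift variance per generation is p(1 − p)/(2Ne). Multiplying Ne by 0.6 therefore inflates that variance by about two thirds, making unusual changes look like chance.

Within each period, remove one member of each first-degree pair sampled within 11 km, run COLONY with full likelihood and monogamy, and use those estimates in the drift simulation.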